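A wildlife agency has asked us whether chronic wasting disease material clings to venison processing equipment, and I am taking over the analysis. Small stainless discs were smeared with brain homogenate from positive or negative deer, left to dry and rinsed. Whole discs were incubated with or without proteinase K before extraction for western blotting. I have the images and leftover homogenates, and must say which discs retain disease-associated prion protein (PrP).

What matters is the order of work: the protease acted while the protein was on the disc. With deer tissue I look for a core running 6–8 kDa lower, but steel-bound PrP may just lose intensity and stay where it was. Carrying my tissue habit over could produce false negatives.

So I will start with the negative-deer discs. They need a solid PrP signal without enzyme and none with it, or I cannot separate resistance from protection by the surface. Leftover signal there means titrating the protease on fresh discs. I will also digest the spare homogenates under the same conditions, to confirm that the negative disappears and the positive drops in size.

Then I can read the positive-deer discs across both the full-length and truncated regions. Any that show PrP before and after digestion count as retaining resistant protein, with no required shift or intensity ratio.

I should not assume deer will behave like mice, since unshifted survival rests on one mouse-adapted strain on 316L beads. My paired lanes will show which pattern applies. I will report blank discs as "not detected", which does not mean noninfectious.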